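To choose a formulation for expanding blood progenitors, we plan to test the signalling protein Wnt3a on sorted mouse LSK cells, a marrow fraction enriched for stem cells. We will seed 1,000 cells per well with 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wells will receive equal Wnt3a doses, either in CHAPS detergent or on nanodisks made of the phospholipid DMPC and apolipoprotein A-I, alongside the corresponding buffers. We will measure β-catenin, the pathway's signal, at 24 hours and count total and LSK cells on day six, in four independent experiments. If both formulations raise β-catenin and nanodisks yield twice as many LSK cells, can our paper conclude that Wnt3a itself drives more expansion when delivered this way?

Twice as many LSK cells would be a useful result, but what would have caused it? The nanodisk wells receive Wnt3a, DMPC and apolipoprotein A-I, while their buffer control receives none of the three. Can I treat the last two as inert packaging? Apolipoprotein A-I with phospholipid is essentially reconstituted HDL, which draws cholesterol from membranes and exchanges lipids with cells. Membrane cholesterol affects growth factor signalling in blood progenitors, so the particles could change proliferation or differentiation without any Wnt3a. I can't confidently predict the direction.

Would the serum swamp that effect? It already supplies lipoproteins, but fresh disks start without cholesterol, making them good acceptors, and feeding renews them every 48 hours. The effect needn't be large, either. A twofold gain over six days takes just one extra doubling, such as five instead of four.

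Does the β-catenin measurement settle it? A rise in both arms indicates that both preparations are active at 24 hours. It doesn't show that this activity causes the difference on day six, since active Wnt3a on an independently stimulatory carrier would give the same pattern.

Could CHAPS instead be holding the other arm back? Detergent can injure cells, but its corresponding buffer should contain the same amount, so substantial toxicity would appear as poor growth relative to the detergent-free buffer. That is covered. As for chance, four independent experiments can reasonably support a consistent twofold difference, although repetition would reproduce a carrier effect just as faithfully.

So no, the paper could conclude only that the nanodisk formulation yields more LSK cells. I am confident of that limit, while a carrier effect remains a plausible risk. I would add empty nanodisks, matched for lipid and protein, to all four experiments, and credit Wnt3a with greater expansion only if the gain of loaded over empty disks exceeds the gain of Wnt3a in CHAPS over CHAPS alone.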